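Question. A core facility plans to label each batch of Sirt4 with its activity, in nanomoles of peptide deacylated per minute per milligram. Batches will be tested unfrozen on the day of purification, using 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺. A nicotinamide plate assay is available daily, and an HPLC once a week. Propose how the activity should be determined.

Model answer. Loss of activity in storage is the usual concern, but these batches are tested fresh.

The convenient assay, however, measures a sum of which the desired quantity may be only a part. Naming a sum after one contributor overstates it, unless the blank contains all the others. Mouse telomeres sized on a gel read too long for this reason, since each chromosome-end fragment includes a long stretch of neighbouring DNA.

Here the sum is all NAD⁺ cleaved, and the extra contribution is cleavage that leaves the peptide modified. Labels based on it would promise more deacylation than users could obtain.

HMG peptide does stimulate such hydrolysis by Sirt4, so omitting peptide gives no adequate blank. Sparse evidence suggests that about 40% of the nicotinamide reflects deacylation, inflating activity roughly 2.5-fold. Acetyl peptide gives about 1:1, and so cannot calibrate the HMG reaction.

The facility should first apply both methods to the same reactions over the same interval. It should quench initial and final aliquots with an equal volume of 0.5% trifluoroacetic acid and quantify both peptide forms against standards. Dividing product by blank-corrected nicotinamide gives the coupling fraction, f, which should be near 1 for an acetyl control. If the HMG value holds across times and batches, daily plate rates can be multiplied by it to label each batch.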